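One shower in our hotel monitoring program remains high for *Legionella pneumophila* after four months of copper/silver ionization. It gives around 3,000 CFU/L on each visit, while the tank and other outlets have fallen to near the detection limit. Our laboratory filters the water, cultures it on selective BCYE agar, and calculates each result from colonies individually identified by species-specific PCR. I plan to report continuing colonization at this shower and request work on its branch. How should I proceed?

A hasty dismissal of this lone high outlet as a testing artifact would leave real contamination in a guest shower. That suspicion belongs to results calculated from unidentified brown or turbid wells, as in Legiolert. Other bacteria can repeatedly saturate such trays at one outlet while another gives true positives, which is why random positive wells from each tray need PCR before anyone relies on the number.

Your concentrations come from colonies already identified as *L. pneumophila*, including those from this shower on each visit. Unidentified growth has not contributed to the counts, so you can use them without further confirmation.

Report the concentrations by location and date, and state that culturable *L. pneumophila* persists at the shower during dosing. Follow the hotel's water management plan for restricting its use and arranging corrective work. Ask the engineers to check temperature, stagnation, and copper and silver levels in that branch, since the counts alone do not explain the persistence. After the work, resample with the same culture procedure.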